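Cell biologists might assume that an antibody given to both treated and control cells cancels out. However, antibody marking secreted von Willebrand factor traps this protein at its exit sites. Combined with an actin-disrupting drug, it makes secretory granules fuse with one another, probably by stalling membrane retrieval, and the drug gets the credit.

A label present throughout can thus help to create the finding.

**Worked case.**

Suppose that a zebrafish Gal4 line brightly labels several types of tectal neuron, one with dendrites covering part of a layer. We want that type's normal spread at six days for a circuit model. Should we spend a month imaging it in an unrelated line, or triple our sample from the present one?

Here the ever-present label is the driver system, working inside growing neurons. In flies, a split-GAL4 line can apparently truncate arbors, for reasons still unproven. In fish this is only a suspicion, but it would leave the model short of connections, and additional bright examples would all share the fault.

Choose the unrelated line. Keep the reporter and protocol constant, and recognise the cell by its soma and axon. Also check whether known types are smaller in the original line than elsewhere. If the partial spread is natural, the second line should reproduce it, and only then should the model rely on it.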